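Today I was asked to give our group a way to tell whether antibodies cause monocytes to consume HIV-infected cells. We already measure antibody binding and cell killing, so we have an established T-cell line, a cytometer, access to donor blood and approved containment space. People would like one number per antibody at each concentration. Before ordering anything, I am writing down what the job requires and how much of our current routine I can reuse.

The usual shortcut would be to borrow CEM-NKr cells from the killing assay, but success there shows only that an effector can attack them on contact. Here the monocyte must surround the entire cell, and these cells are bigger than it is. I could get background at every concentration and wrongly tell everyone their antibodies do nothing.

My default will therefore be primary CD4+ T cells, which are smaller. I need not chase a high infection rate, because 10–40% p24-positive among live cells is enough. Getting a target that can be engulfed matters more.

To prepare them, I purify by negative selection, stimulate with phytohemagglutinin for 48 hours, and schedule the assay for three to four days after infection.

On the day, I plate 30,000 per well and let antibody bind for 30 minutes at 37°C, starting across 0.05–1 µg/mL. I need parallel wells with an irrelevant antibody of matching isotype, plus wells without any. Then I add 90,000 dyed monocytes and wait three hours, since a reading before two hours could miss the response. I finish by washing, staining surface CD3, fixing, permeabilizing, and staining p24, in that order.

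For the number people want, I draw the p24 gate from the wells without antibody. I take the percentage of dyed monocytes inside it with test antibody and subtract the corresponding isotype percentage. Surface CD3 on those events would warn me of attached targets, and microscopy can tell me whether the ingested material is whole cells.

The evidence behind this choice is thin: size is only the probable cause, and other groups' experience is mixed. My first titration and time course will put both target types on one plate with an antibody known to work. Until the line passes that check, I will not trust a negative from it.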